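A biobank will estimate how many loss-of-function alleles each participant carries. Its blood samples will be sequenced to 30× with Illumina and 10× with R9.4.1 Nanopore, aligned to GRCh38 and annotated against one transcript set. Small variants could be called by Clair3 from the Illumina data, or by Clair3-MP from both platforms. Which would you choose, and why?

Model answer. The second option pools strong evidence with evidence that is both scarce and noisy. Pooling is harmless only if the poorer source gets suitably little weight. When it has few observations, several may agree on a mistake by chance and be taken seriously.

Here, Nanopore length errors in homopolymers and tandem repeats compete with clean Illumina alleles. A spurious one-base deletion in an exon is annotated as a frameshift, while an obscured real one disappears. Individual counts could err in either direction, and the wrong people would be labelled as carriers.

I would choose Illumina alone. Joint calling at these depths can give around three times the error, even from a model trained on this combination, and indels suffer most. Combining is worthwhile when Illumina is under about 15×, or when Nanopore nears 30× and SNPs or duplications are the target. Neither applies here.

Because laboratories have had mixed results, I would confirm the choice on a held-out truth genome downsampled to 30× and 10×. I would score indels separately, both genome-wide and in repeats, and accept joint calls only if they reduced those errors.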